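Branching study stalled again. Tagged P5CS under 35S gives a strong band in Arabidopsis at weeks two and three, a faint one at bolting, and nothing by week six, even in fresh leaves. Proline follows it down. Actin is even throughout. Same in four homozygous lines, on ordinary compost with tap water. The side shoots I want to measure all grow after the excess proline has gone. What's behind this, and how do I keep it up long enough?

This looks like post-transcriptional silencing, which often builds with age in strong 35S lines, especially homozygotes. Mild salt may restore proline in your present lines, but it affects branching too, so your best route to lasting expression is a silencing-defective background or a more moderate construct. Less likely, older plants are degrading the protein faster.

To tell which, run RT-qPCR on young leaves at weeks three and six, measuring the transgene and native P5CS1 and P5CS2 separately. Falling transgene RNA points to silencing, and matching 21 to 22 nucleotide small RNAs would confirm it. If native transcripts fall too, your side shoots could actually be short of proline, which matters for any branching data you already have. Steady RNA would suggest protein turnover or poor translation, and I'd then try an untagged version.

To try salt, water with 100 mM NaCl twice weekly from the onset of flowering until scoring ends. It seems to relieve 35S:P5CS silencing, though the mechanism is unclear and you may not regain an excess. Grow transgenics and wild type with and without it, since salt also induces native P5CS1. Continue only if the band returns and proline in the nodes clearly exceeds that in salted wild type.

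Cross your two best lines to rdr6 or sgs3 now, and recover homozygous mutants carrying the transgene in the F2. Compare them with mutant siblings lacking it, because those mutations alter shoot development. Cross to wild type at the same time, since halving the dose sometimes prevents silencing and you can test that directly in the F1.

For a lasting replacement, use UBQ10 to drive a feedback-insensitive P5CS, such as Vigna P5CS F129A, which gives more proline from less protein. Screen about twenty lines, favor single-copy insertions, and choose them by proline at weeks six to eight, as the strongest seedlings are often the first to silence. Don't combine it with the old transgene, which could silence it too. Estradiol induction from bolting is an alternative if you want to leave early growth unaffected, though it needs repeated applications.

To keep the study moving, apply 10 mM proline with 0.01% Silwet L-77 to wild-type axils every day or two from bolting, with mock controls, and lower the dose if you see damage. Measure proline in the nodes, and score branches at a fixed interval after each plant bolts, because proline can shift flowering time.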